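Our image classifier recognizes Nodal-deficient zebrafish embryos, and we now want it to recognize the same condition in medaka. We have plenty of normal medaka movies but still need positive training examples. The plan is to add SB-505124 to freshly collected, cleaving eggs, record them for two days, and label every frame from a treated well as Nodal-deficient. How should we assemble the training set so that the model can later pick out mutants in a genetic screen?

A classifier learns whatever distinguishes its labeled images, and those images depend on what the treatment actually did. Cleavage-stage dosing mimics Nodal mutants in zebrafish, but in medaka it has been reported to cause disintegration. Your positive class could therefore consist of debris, giving a model that validates well while merely detecting death.

Useful labels thus begin with later treatment. Grow the eggs without drug at 28 °C until they are visibly blastulae (stages 10–11, around 6–8 hours). Before they gastrulate, add 0.75 µL of 10 mM SB-505124 per mL, giving 7.5 µM, and keep it present. Capture these embryos and solvent-treated siblings at 5-minute intervals from about 8 to 45 hours after fertilization.

Assign positive labels only to intact embryos with missing somites and severe central nervous system defects, often accompanied by cyclopia. Give disintegrated embryos their own class. Use frames from late segmentation onward, because earlier ones reveal little.

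The recipe has not been widely verified, so inspect one trial plate yourself before generating the full set.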